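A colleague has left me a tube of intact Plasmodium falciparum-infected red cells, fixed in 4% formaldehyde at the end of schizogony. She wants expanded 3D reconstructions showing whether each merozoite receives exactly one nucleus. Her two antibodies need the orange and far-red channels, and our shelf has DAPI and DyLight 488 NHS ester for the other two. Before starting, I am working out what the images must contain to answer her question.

To assign nuclei to daughters, I have to see cell borders and tell adjacent nuclei apart. There is no room for a membrane dye, but the ester can supply outlines if I dilute it in 3% BSA/PBS. It then marks the red cell membrane, parasite plasma membranes and nuclear envelopes. On chemical grounds I would have picked protein-free buffer, yet that favours dense organelles and loses the boundary contrast her question depends on.

My bench plan follows from that.

1. I'll anchor, embed, denature and expand the cells, noting the linear expansion factor.
2. Once the gels are back in PBS, I'll block with 3% BSA for half an hour, incubate with her primaries and wash.
3. I'll prepare one mixture of secondaries, DAPI and 10 µg/mL ester in 3% BSA/PBS. The albumin has to be in this tube, however well I blocked.
4. Staining will take 2.5 hours under foil, at room temperature with gentle agitation.
5. I'll wash in PBS with Tween-20 for 10 minutes, three times over, and swell the gels again in water.
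6. I'll record Airyscan planes 0.2–0.3 µm apart and log the diluent for each stack.
7. I'll compute DAPI minus NHS to separate crowded nuclei, apply an automatic threshold to make surfaces, and check for joined, fragmented or hollowed nuclei.

The approach has little validation and no known mechanism, so I can't equate the signal with lipid. Before using all her material, I'll try both diluents on pieces of a single gel and inspect slices for distinct host, daughter and nuclear edges, regardless of which piece is brighter.

I'll match nuclei to merozoites by eye, because automatic whole-cell segmentation would need separate validation. If she also wants volumes, I'll divide by the expansion factor cubed and explain that they measure the DNA-stained region.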